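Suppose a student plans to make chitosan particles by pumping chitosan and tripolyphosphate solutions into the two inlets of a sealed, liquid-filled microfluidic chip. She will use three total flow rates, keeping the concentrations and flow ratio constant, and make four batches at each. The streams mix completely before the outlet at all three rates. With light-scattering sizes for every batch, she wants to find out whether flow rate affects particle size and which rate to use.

Question 1. When can the position of a feed distort a comparison of mixing conditions?

It can do so when drops fall into a stirred vessel from an uncontrolled height. In a small round-bottom flask of aqueous ethanol at 400–800 rpm, a drop that falls 3.5 cm mixes several times faster than one fed at the surface. A change of height can then be mistaken for an effect of some other setting.

Question 2. Does she need to allow for this?

She does not. Her solutions meet inside a filled channel, at a junction fixed by the chip. There is no air gap for a drop to fall through, and mixing is over before anything reaches the collection tube. Her design can go ahead unchanged.

Question 3. How should she analyse the batches?

She should calculate the mean size and standard deviation at each rate and compare the groups, for example by one-way analysis of variance. She can attribute a clear difference to flow rate, and should select the rate that gives her target size with acceptable polydispersity.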